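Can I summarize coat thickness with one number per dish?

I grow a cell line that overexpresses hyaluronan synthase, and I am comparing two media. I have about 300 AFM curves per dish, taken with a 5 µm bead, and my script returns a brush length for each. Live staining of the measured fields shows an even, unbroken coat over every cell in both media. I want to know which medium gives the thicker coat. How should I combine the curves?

Best answer: Most people would first pool the fitted lengths within each dish, and here that is right. Pooling misleads on patchy surfaces, such as excised arteries, where bare spots return a false short length and a high modulus. Those curves must be sorted into covered and bare before the lengths mean anything. Your staining shows a continuous coat everywhere you probed, so there is no bare population to separate. Take the geometric mean length for each dish and compare the media, treating independently grown dishes as your replicates.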